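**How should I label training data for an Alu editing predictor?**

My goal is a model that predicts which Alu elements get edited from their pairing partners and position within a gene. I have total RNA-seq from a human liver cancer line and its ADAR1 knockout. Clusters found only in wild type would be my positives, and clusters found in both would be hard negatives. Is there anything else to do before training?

**Best answer**

Treating knockout survivors as negatives is common, but it mislabels everything ADAR2 still edits. That can approach half the cluster signal, chiefly in introns, so your model could learn that intronic Alus go unedited when they are simply edited by another enzyme.

Get your labels from cells lacking both ADAR1 and ADAR2. Build wild-type clusters of five or more sites, merging same-type mismatches within 100 nucleotides, and measure G/(A+G) over those regions in each genotype. Positives lose at least 85% of their signal in the double knockout, regardless of the single. False calls stay essentially level, and only these should become hard negatives. Exclude intermediate and low-coverage clusters. Your present knockout supplies a separate label, ADAR1 dependence.

If you cannot get those cells, use reproducibly reduced clusters as ADAR1-dependent positives. Leave survivors unlabeled unless variants or misalignment account for them.

The evidence is not consistent across labs, so test your line. Call clusters directly in your knockout and look for more editing-type clusters than C-to-T and G-to-A ones.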